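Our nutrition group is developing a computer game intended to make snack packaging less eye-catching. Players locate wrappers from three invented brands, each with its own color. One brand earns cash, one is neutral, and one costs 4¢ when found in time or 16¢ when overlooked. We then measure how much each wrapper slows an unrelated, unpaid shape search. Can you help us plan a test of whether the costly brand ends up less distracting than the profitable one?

Finding your costly wrapper is worth 12¢ more than overlooking it, so the game may teach players to notice it. Finding it must pay less, on average, than missing it.

1. Remove all charges for mistakes and late responses. When players correctly locate the costly brand, take 10¢ four times out of five at random, and award 10¢ the remaining time. Flip this for the profitable brand, and keep the third at zero. Tell players simply that cash can go either way. Most should keep searching, though wrappers are an extension from simple colors, so pilot accuracy for each brand.

2. Counterbalance brands, and make the next target whichever has been correctly found least often. Otherwise, reduced distraction could just mean reduced practice.

3. Confirm that the profitable wrapper distracts more than the neutral one, then compare it with the costly wrapper. Use a Bayes factor for costly versus neutral.

4. Have players explain their earnings. If those who name a brand or color show extra distraction by the costly wrapper, suspect that they were spotting it and holding back.

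Even a successful game may only leave that wrapper as distracting as the neutral one, which would not demonstrate suppression.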